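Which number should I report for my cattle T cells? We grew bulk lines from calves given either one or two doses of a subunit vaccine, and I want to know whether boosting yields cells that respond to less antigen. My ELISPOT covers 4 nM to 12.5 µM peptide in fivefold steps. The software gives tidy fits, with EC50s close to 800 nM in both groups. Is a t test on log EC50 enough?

That test asks whether the typical responding cell changed. Your lines are mixtures, so boosting could add a small, very sensitive population and leave the EC50 almost untouched. Look for a few spots that linger as peptide falls. A tidy fit can conceal them, and 4 nM is too high to show where they end.

Rerun down to roughly 0.01 nM, using lines of matched expansion and similar responder frequency. Start at 30,000 cells in duplicate wells, with several medium-only controls. Commit beforehand to one number per calf: the smallest concentration reaching twice the control count before subtraction. Also require about five spots over control and positive wells at the preceding doses. Feed those numbers into a Mann–Whitney test, counting calves positive at the floor as ties.

Before crediting the booster, check that control counts match and that the lingering response survives rescaling every curve to 100%. Merely doubling the spots can buy a twofold better endpoint.

This readout is not well established, so retest a few calves and report your EC50s alongside it.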